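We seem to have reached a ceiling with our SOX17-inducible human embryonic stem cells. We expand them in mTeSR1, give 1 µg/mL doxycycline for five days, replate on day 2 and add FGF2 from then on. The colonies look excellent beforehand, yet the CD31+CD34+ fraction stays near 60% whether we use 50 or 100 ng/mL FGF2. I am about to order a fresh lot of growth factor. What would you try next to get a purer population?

The telling detail is that your cells are expanded in mTeSR1. Your doses are already sufficient, and a plateau at this level is a reason to examine what the cells grew in before day 0. Healthy colonies do not guarantee efficient conversion. Adaptation to E8, which lacks albumin, can yield roughly nine double-positive cells in ten, although the ingredient responsible has not been identified.

Hold off on the order and transfer half your stock to E8 for several passages. Three is a reasonable first attempt. Leave the other half in mTeSR1, then induce them together with your existing doxycycline and replating schedule. Use 25–50 ng/mL FGF2 from day 2, since higher doses add little.

Sample both on each of days 5–8 for CD31/CD34 co-staining and VE-cadherin, including wells that lack doxycycline or FGF2. The E8 effect has been shown in only one line, so repeat your comparison before relying on it. If it holds, freeze E8-adapted stocks and start future runs from those.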